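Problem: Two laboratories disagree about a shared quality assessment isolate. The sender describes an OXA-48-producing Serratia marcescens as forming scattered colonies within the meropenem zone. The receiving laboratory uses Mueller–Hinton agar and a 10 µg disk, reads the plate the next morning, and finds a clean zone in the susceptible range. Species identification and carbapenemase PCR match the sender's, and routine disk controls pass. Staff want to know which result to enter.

Most people first open a new lot of disks and repeat the overnight test. That may well give the same answer, because it leaves the reading time unchanged. Survivors in an OXA-48-like producer can be invisible at 20 hours and form colonies by 40, however reassuring the diameter. Enter "undetermined" for inner colonies, ask when the sender read its plates, and proceed as follows.

1. Reincubate the existing plate and its susceptible control if they have only just been read. Otherwise, set both up again on Mueller–Hinton agar with 10 µg meropenem disks at 37 °C. Where possible, include a disk holding 10 µg meropenem and 5 µg avibactam.
2. Keep diameters, colony counts and photographs from 18–20 hours. Assign the susceptibility category from this reading alone.
3. Examine the same plates at a total of 40 hours. Use the photographs to pick out small additions.
4. Look at the control before interpreting anything. An empty zone makes meropenem decay unlikely as the sole cause of late colonies. Growth inside it means the run must be repeated.
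5. Compare the two disks by colonies, as avibactam may widen the zone very little. Growth that avibactam prevents suggests a role for an enzyme it inhibits. Skip this inference if a metallo-beta-lactamase is present.
6. Record a positive if discrete colonies confirmed as S. marcescens appear at either reading. Record screen-negative only if the zone remains empty at 40 hours, and resistant if there is no zone. Give the reading times, and state carbapenemase status separately.

Some producers never form inner colonies, and subpopulations below roughly one cell in 100,000 can go undetected. A negative therefore does not show that treatment will work.

Evidence on the ideal duration is slight, and local enzymatic breakdown of meropenem may contribute to late growth. To settle a continuing disagreement, perform population analysis profiling and compare any colonies' minimum inhibitory concentrations with the parent's before resistance can fade on drug-free medium.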